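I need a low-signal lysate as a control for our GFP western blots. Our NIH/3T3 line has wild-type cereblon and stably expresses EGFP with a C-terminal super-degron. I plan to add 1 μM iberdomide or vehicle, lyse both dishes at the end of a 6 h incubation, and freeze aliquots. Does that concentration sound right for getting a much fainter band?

A hurried switch to 10 nM would leave you slightly more EGFP for no benefit. That dose matters when living cells must recover, because after washout of 0.1 or 1 μM the signal comes up at 3 h and slips back at 6 h.

Your cells go straight from drug into lysis buffer, so there is no recovery to disturb. Expect roughly 5–10% of the EGFP signal to remain. Match the solvent, load equal protein, check a loading control, and go ahead with 1 μM.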